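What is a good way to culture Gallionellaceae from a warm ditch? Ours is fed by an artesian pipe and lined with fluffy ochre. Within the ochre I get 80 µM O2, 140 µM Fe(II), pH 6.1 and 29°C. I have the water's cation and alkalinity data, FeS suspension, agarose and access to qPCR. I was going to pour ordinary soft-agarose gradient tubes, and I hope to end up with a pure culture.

Use liquid medium over a slanted FeS plug, with a bare agarose shelf next to it. What counts is the chemistry where cells collect. A soft-agarose band gets only around 10–30 µM O2 and under 10 µM Fe(II), well below your ditch, and the gel may feed heterotrophs. In liquid over a flat plug, cells fall with their oxides onto FeS, where there is almost no oxygen. A shelf catches them where both substrates are available.

1. Reproduce the ditch's Na, K, Mg and Ca, and confirm the conductivity. Include 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. After autoclaving, set pH and alkalinity with bicarbonate and CO2.
2. Put 1–2 mL of sterile medium with 0.5% agarose in a 10 mL screw-cap tube and wait 30 minutes.
3. Combine equal volumes of FeS suspension and medium, add 1.3% agarose and autoclave. Hold the tube at 45°, pipette 0.5–0.8 mL onto one side and let it harden there. Part of the base must stay uncovered.
4. Add 4 mL of medium without agarose. Keep air above it, because oxygen declines with depth and a leaner gas would probably starve the shelf.
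5. Follow uninoculated tubes for two weeks, measuring shelf O2 by microelectrode and Fe(II) colorimetrically. Expect roughly 70–80 µM and 40–150 µM, respectively. Try changing plug size or liquid depth if you miss your ditch values.
6. Inoculate with 100 µL of 10^-4 to 10^-6 dilutions and keep them dark at 29°C for 14 days.
7. Collect the shelf precipitate and rank tubes by the qPCR ratio of Gallionellaceae to total bacterial 16S copies, which is not a cell fraction.
8. Pass the best through three or four dilution series to 10^-7, then test purity.

Experience with this design comes mostly from one spring, so check your isolates against the ditch community.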